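An enzyme sold to cut a certain sugar linkage ought to cut it, a chemist would think, so an untouched chain must lack that linkage. But some zebrafish egg chains end in one galactose stacked on another, and this cap defeats a standard galactose-removing enzyme while ordinary controls digest perfectly.

Detection depends on a target's immediate surroundings, and the same thing differently packaged can register as nothing. Consider how that might bear on brain mapping.

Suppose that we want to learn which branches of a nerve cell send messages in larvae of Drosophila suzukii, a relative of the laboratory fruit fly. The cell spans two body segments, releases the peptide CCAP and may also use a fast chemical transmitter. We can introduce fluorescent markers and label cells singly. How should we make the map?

Messages, too, come differently packaged: peptides in dense-core vesicles, and fast transmitters in small clear ones. A marker might find the first, as the enzyme finds ordinary chains, and pass over the second like the cap. A branch that talks would seem only to listen.

In the laboratory fly's CCAP cells, the popular output marker syt::GFP probably has this bias. Branches with little of it, and plenty of the input marker DenMark, still form outgoing synapses. Whether the relative behaves likewise needs testing, and brilliant spots on other branches are no test. We should use both markers, put a second vesicle marker, nsyb::GFP, in other larvae, and stain for peptide. Branches with DenMark and nsyb::GFP but no peptide probably both listen and talk, which we should verify by finding their synapses in serial electron micrographs.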